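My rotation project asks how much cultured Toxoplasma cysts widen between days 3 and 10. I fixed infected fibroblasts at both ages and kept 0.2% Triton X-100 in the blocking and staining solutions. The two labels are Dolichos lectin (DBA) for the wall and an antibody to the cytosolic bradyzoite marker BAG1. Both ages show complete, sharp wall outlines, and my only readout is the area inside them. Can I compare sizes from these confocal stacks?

Measure every cyst at its widest optical plane, because an off-center slice will underestimate its size. Your existing stacks are suitable.

Continuous detergent causes trouble when the question is where a membrane-associated protein such as GRA5 sits. It can remove that protein from the periphery to an extent that depends on cyst age, imitating relocalization. You are measuring the outline of the sugar-bearing wall, which remains stainable in Triton, and no membrane protein enters your readout. Switching to a brief saponin pulse would only cost you the day-3 DBA outlines.

Choose fields systematically and confirm cysts with BAG1. Trace the outer edge of the DBA ring by the same rule at both ages, convert the enclosed area to square micrometers, and calculate equivalent diameter as 2 × √(area/π). Exclude cysts cut off by the image border or whose widest plane lies outside the stack. Plot the distributions, then compare ages using a summary value from each independent culture. Report the results as dimensions of fixed cysts.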